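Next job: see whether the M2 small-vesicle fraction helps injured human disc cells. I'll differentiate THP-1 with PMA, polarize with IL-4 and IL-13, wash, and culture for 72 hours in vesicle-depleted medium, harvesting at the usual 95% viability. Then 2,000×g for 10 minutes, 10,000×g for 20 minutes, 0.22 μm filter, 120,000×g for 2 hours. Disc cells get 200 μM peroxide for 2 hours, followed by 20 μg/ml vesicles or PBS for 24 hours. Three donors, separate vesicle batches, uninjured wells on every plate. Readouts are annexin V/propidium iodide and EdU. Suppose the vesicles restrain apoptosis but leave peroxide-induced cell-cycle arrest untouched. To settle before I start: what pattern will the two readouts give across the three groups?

My two injured groups get the same peroxide, so I'm asking what else arrives with the vesicles that PBS lacks. Macrophage debris could co-pellet, since small membrane fragments pass a 0.22 μm filter. But at 95% viability, with no lysis step and two clearing spins, I expect a modest contribution. To change the pattern, it would have to be toxic enough to cancel the protection or mitogenic enough to overcome arrest, and neither is likely. Residual PMA and cytokines should be heavily diluted by washing and pelleting. Some co-isolated material will remain, but my question concerns the fraction, and I'd need further purification only to credit the vesicles specifically.

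I also wonder whether the denominators match. If vesicles rescue arrested cells that would otherwise detach, they add EdU-negative cells to the count. Raising survival from, say, 70% to 85% would turn 10% labelling into about 8%, without changing the number of cycling cells. That is small beside the drop caused by injury. I'll collect floating cells for annexin staining and record absolute counts with EdU.

Finally, vesicles expose phosphatidylserine and could add annexin signal to treated cells only. After washing, that should be dim beside a truly apoptotic cell, and it would slightly understate protection.

I therefore expect the two readouts to separate. Uninjured cells will have the lowest annexin V positivity and the highest EdU labelling. Peroxide plus PBS will give the most early apoptotic cells (annexin-positive, PI-negative) and double-positive cells, with markedly reduced EdU. Peroxide plus vesicles will give intermediate apoptosis, probably still above baseline, while EdU stays about as low as with PBS, or marginally lower. I would read that as more cells surviving without resuming proliferation, and I can start as planned.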